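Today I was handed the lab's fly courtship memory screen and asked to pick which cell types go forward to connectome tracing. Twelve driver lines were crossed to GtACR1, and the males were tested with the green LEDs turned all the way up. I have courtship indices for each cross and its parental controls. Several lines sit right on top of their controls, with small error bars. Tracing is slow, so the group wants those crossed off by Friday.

Before I cross anything off, I need to know what happens in dimmer light. A silencing phenotype can be present at a low dose and vanish at the maximum, so those small error bars describe only one setting. I'll request reruns at 1, 5, 20 and 100 percent, each with parental controls. Then I'll subtract control means dose by dose, correct the confidence intervals for multiple comparisons, and test the genotype-by-dose interaction. Any effect that repeats in fresh males earns tracing. I don't know how commonly this happens, so for now those lines stay marked "unresolved."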